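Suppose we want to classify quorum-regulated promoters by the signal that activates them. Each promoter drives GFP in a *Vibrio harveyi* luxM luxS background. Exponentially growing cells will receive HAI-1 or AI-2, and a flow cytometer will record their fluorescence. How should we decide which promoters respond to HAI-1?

Fluorescence reflects a pathway that both signals feed, so one signal's effect can depend on the other. For mid-exponential luminescence in one double mutant, HAI-1 gives roughly a thousandth of AI-2's output but about doubles low AI-2's. That gap varies with output and laboratory, so measure it for each promoter.

At one sampling time, obtain median fluorescence from three cultures given vehicle (V), 0.25 µM D-HAI-1 (H), 0.25 µM AI-2 (A) or both (B). H − V captures only HAI-1's solo effect, whereas B − A captures its effect alongside AI-2. Call a promoter responsive if either difference exceeds replicate scatter.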